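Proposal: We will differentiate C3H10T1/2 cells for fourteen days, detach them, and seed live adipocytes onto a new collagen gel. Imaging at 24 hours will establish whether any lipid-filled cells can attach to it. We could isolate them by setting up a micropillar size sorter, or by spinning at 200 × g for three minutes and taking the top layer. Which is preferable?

Review: Taking one layer leaves other material behind, which can lower totals and skew composition whenever the target is divided among fractions. Cultured adipocytes vary in this respect, for unknown reasons. Day-six OP9 adipocytes are expected in the pellet, so skimming can miss them altogether, and both fractions ordinarily need inspection.

Your culture can yield floaters under these conditions, though some adipocytes may well sink. That would matter if you wanted a yield or a representative attachment rate. You ask only whether any can attach. Attached, nucleated, lipid-filled cells would establish that, and nothing left in the pellet could undo the observation.

Setting up a sorter is therefore unnecessary. Spin as described, harvest and wash the floating layer, and seed it on the gel.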